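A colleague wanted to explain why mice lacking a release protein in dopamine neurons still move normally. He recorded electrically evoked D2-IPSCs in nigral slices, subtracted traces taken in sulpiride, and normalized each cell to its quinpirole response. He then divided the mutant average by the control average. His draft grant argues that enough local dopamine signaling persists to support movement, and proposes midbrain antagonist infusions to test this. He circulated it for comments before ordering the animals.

The case for the infusions depends on the size of the residual, and this analysis probably overstates it. Electrical stimulation activates norepinephrine axons, whose transmitter also acts on D2 receptors. Because the deletion leaves them intact, an input that is minor in controls can provide roughly half the mutant current. Neither sulpiride subtraction nor quinpirole normalization separates sources that share a receptor.

The essential revision is to repeat the comparison with those axons suppressed in both genotypes.

1. Record a single cell from each slice with AMPA, NMDA, GABA-A and GABA-B receptors blocked. Let it settle for at least five minutes after break-in.
2. Deliver an identical train every minute, such as five 250 µA pulses at 40 Hz. Call the mean of three stable peaks B.
3. Perfuse 1 µM UK14,304 for about eight minutes to engage the axons' inhibitory α2 autoreceptors. Call the mean of three steady peaks U.
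4. Substitute 1 µM idazoxan for about eight minutes and average three further peaks. A return toward B argues against rundown.
5. Average cells within each mouse, then average mice. Compute 100 × mean U(mutant) / mean U(control), bootstrap mice for an interval, and show the B ratio as well.
6. Calculate B − U and (B − U)/B for every cell. Expect similar absolute losses, with larger fractional losses in mutants. Equal fractions point toward rundown or an action on dopamine neurons.
7. Separately compare responses to 1 and 10 µM dopamine per unit capacitance, and verify that tetrodotoxin and sulpiride each eliminate the residual IPSC.

He should reconsider the behavioral proposal once he has the corrected value. The grant should also acknowledge that the source is identified only pharmacologically, that suppression may be partial, and that current need not be proportional to release. Leftover protein could account for whatever transmission persists.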